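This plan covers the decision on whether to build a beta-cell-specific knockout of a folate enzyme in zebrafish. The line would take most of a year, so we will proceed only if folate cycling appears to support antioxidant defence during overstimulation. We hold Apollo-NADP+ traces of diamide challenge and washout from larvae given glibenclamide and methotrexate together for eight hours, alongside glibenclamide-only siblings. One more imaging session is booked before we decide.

The existing traces cannot rule out the knockout. Continuous methotrexate can erase the folate signal, possibly by stopping NAD kinase from enlarging the NADP+ pool. In the remaining session, we will give 20 µM glibenclamide for eight hours, adding 50 µM methotrexate or vehicle at hour seven. For each larva, we will subtract end-of-baseline anisotropy from anisotropy after ten minutes of washout, without forcing fits back to baseline. A deficit relative to vehicle, absent in unstressed larvae, will favour building the line even if half-times match. This evidence is pharmacological, so the knockout remains a real test.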